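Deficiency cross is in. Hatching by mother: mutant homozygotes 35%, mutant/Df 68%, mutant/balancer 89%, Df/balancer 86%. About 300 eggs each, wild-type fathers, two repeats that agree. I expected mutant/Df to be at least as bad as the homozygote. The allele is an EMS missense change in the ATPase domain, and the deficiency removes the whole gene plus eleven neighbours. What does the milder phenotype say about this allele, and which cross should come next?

The homozygote is worse than a simple loss of function would explain, most likely because the EMS chromosome carries a second recessive mutation. Your allele probably does contribute, since 68% is well below both controls, but you can't yet call it a hypomorph or a null. I'd consider these explanations, in order:

1. A linked second hit, either induced by EMS or already in the parental stock, lowers hatching in homozygotes and is covered by the deficiency chromosome and the balancer. Cleaning up the chromosome should bring homozygotes up to about 68% or better.
2. The protein is harmful in a dose-dependent way, so two copies are worse than one. That is plausible for an ATPase that binds its partners but cannot release them. With 89% hatching over the balancer, it would be a recessive antimorph or neomorph, and cleaned homozygotes would stay near 35%.
3. The deficiency chromosome suppresses the phenotype, perhaps by halving the dose of a neighbour. In that case, your allele over a clean null would be worse than over this deficiency.

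The next cross I'd set up is mutant females to a wild-type or marked strain that hatches well, to start recombining away other hits. Backcross through heterozygous females for five or six generations, since males don't recombine, and follow the missense change by PCR and sequencing. Establish three or more independent lines, because a close passenger can persist, and retest each as a homozygote and over the deficiency.

For a quicker answer in the meantime, cross the mutant to an independent null, or a smaller deficiency from another background, and test the daughters. Hatching near 68% again argues against the third explanation, though it won't separate the first two. Include null/Df mothers if they survive, as they show what complete loss looks like. Run unmutagenised parental mothers alongside your balancer controls too, since an inbred parent can itself hatch poorly.

If the cleaned lines remain severe, make the same change by CRISPR in a fresh background before claiming a poison protein. Rescue alone won't settle it, because wild-type protein could also outcompete a poison. It is also worth staining timed early embryos with DAPI now, since a defect seen only from homozygous mothers would hint at a second gene. If the parent's embryos stall at a particular stage, compare nuclear cycles with and without that class in every genotype. A remaining difference from both parent and balancer sisters, once those two agree, suggests an effect beyond the parental background.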